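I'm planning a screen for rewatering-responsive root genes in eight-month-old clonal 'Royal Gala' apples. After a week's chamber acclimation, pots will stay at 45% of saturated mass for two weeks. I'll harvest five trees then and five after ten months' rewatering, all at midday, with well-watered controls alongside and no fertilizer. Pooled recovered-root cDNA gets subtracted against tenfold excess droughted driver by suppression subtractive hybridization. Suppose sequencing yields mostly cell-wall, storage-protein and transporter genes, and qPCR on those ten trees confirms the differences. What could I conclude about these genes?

The subtraction enriches transcripts that are more abundant in the later roots than in the droughted ones, whatever the cause. The main question is therefore what else separates those harvests. The droughted trees are about nine months old, whereas the recovered trees are about nineteen months old and have spent ten more months in pots without fertilizer. Midday sampling controls for time of day, but not for age, nutrient depletion, root crowding or seasonal state.

These differences are easily large enough to explain the result. Root thickening and lignification change cell-wall transcripts, storage proteins follow growth and nitrogen status, and nutrient shortage induces many transporters. Meanwhile, direct responses to rewatering occur mostly over hours to days, and much of the root sampled ten months later will have grown since the drought.

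The qPCR shows that the differences are not artefacts of subtraction or pooling, but using the same ten trees repeats the same confounded comparison. The well-watered controls help only if their RNA is measured.

The supportable conclusion is that these genes are expressed more strongly in older, long-unfertilized, rewatered roots than in younger, droughted roots. They cannot yet be called rewatering-responsive, and most probably reflect development or nutrition. The candidates should be measured in well-watered controls at both harvests: a similar rise there would indicate time in the pot, while a different change in treated trees would indicate drought suppression or a lasting drought effect. To find rewatering genes, harvest at roughly 6, 24 and 72 hours after rewatering, alongside still-droughted and well-watered trees with maintained nutrition.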